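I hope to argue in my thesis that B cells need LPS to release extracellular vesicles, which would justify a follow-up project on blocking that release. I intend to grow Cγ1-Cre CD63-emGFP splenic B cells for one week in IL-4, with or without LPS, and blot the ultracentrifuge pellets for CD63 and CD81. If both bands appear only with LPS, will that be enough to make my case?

In these cultures, the stimulus decides which tetraspanins a blot picks up. IL-4 alone reliably shows CD9 but neither of my chosen markers, while adding LPS brings up all three strongly. My hoped-for result therefore wouldn't prove that release requires LPS. Vesicles might be scarce without it, or might carry different proteins. I need CD9 on the blot, beside a volume-matched pellet of incubated cell-free medium to reveal serum background. I'll add both, keep the IL-4 pellets, and limit my claim to marker detection until I have measured release independently.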